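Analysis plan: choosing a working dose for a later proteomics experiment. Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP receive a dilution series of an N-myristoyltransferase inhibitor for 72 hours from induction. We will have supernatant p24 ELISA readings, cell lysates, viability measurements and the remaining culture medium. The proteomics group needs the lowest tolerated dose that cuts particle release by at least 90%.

Base the dose on pelleted Gag. Clear each supernatant at 3,000 g for 10 minutes, reserve an ELISA aliquot, and spin the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets, including vehicle dilutions to show that a tenth of the control signal is measurable.

Calculate percent inhibition as 100 × (1 − treated pellet signal / matched vehicle pellet signal). Select the lowest dose that reaches 90%, reduces clickable myristate analog incorporation and preserves viability. Confirm that cellular Gag is steady.

The ELISA cannot set this dose because it counts soluble antigen along with particles. Gag that cannot assemble apparently still leaves the cell, so p24 can roughly triple while particles become undetectable. A curve fitted to those readings could reject an effective dose or push us toward a toxic one.

Report the ELISA separately as "total supernatant p24". The size of the rise rests on one engineered line, so our paired measurements will establish whether it applies here.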